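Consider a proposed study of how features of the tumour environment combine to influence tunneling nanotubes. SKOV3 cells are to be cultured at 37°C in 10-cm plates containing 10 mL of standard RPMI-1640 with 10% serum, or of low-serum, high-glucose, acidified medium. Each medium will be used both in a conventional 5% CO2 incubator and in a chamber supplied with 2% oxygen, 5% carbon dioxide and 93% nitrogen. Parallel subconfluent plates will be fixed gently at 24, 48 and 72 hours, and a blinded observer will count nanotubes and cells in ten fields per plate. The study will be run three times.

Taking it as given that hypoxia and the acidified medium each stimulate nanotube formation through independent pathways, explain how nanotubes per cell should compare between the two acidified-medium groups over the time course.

Both acidified groups receive the same medium stimulus, so their comparison depends on what low oxygen adds. With independent pathways, it should add something unless the intended conditions fail to reach the cells or the readout has no room to rise.

Oxygen delivery is the first consideration. Ten millilitres in a 10-cm plate forms a layer just under 2 mm deep, which should equilibrate within roughly a few hours in a properly flushed chamber. That is short relative to the first time point. Subconfluent cells are also unlikely to consume enough oxygen to make the conventional plates comparably hypoxic, and parallel plates avoid repeated reoxygenation for counting if the chamber is promptly regassed.

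The pH could also differ between groups. Both atmospheres contain 5% carbon dioxide, so bicarbonate-driven drift should be shared. Hypoxic cells make more lactic acid, but a subconfluent culture in 10 mL would probably add only a tenth or two of a pH unit by 72 hours, as a rough estimate. Reversing the comparison would require enough extra acidity to injure the cells, which is unlikely and can be checked in the spent medium.

Finally, independent pathways still share actin, membrane and available neighbours, so a ceiling is possible. It would erase the difference only if acidified medium alone already drove formation to its maximum, and nothing given suggests that. Counting per cell removes the direct effect of unequal growth, although spacing may modestly affect the late values.

The acidified cultures in 2% oxygen should therefore have more nanotubes per cell than the acidified cultures in the conventional incubator, probably by 24 hours and continuing at 48 and 72 hours. They should be the highest of the four groups. Independence does not fix the size of the gap, imply synergy or require steady widening, and counts may level off late.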